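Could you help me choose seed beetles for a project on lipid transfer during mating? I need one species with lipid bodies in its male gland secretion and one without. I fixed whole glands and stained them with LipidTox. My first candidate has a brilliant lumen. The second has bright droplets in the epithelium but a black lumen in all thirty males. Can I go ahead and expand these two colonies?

Hold off, because your second beetle is still an unknown. Its gland wall could be blocking dye in all thirty males, and epithelial droplets only show that dye got as far as the wall.

Nick fixed glands from both species, stain again, and look beside the cut, making sure the secretion is still there. If bodies light up, that species has them. Use it as your negative only if the opened contents stay dark with LipidTox and LysoTracker Deep Red, differential interference contrast reveals no similar bodies, and the first beetle still stains after cutting.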